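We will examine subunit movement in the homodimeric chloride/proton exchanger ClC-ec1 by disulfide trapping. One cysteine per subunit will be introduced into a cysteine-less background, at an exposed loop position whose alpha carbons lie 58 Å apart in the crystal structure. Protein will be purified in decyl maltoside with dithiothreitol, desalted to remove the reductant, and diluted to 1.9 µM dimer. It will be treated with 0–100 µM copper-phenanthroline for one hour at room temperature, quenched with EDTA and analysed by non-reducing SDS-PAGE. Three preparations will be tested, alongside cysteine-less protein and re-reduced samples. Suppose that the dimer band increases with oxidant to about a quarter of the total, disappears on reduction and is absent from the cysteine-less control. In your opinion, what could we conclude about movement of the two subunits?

A disulfide forms only when two cysteines come within roughly 4–7 Å at their alpha carbons, and under oxidizing conditions even rare encounters accumulate. Trapping this pair within one dimer would require closing a gap of over 50 Å, far beyond ordinary loop flexibility. Exposed cysteines on separate dimers, however, can meet by diffusion, and an hour at micromolar concentration gives them ample opportunity. SDS then separates the native partners, leaving two linked subunits that run as a dimer whichever way the bond arose.

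The result therefore supports no conclusion about subunit movement, and cross-linking between dimers is the likelier explanation. Oxidant dependence, reversal by reduction and the cysteine-less control establish only that the introduced cysteine forms a disulfide.

I would run the oxidized sample on size-exclusion chromatography in decyl maltoside and analyse the fractions by non-reducing SDS-PAGE. Links between dimers will elute as tetramers or larger species, and their initial rate of formation should fall with dilution. Only a concentration-independent cross-link that stays in the native dimer peak would justify proposing a large movement.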